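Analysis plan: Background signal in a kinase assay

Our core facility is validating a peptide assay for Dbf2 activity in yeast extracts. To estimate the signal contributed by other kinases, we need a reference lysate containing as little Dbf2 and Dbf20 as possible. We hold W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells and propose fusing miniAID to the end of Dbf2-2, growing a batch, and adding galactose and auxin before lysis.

An uninduced degron can disable an already weakened protein. In dbf2-2 dbf20Δ cells, one C-terminal miniAID repeat is as lethal as three, so direct tagging would leave no culture to extract.

We will first introduce dominant CDC14-TAB6-1, which eases Cdc14 release downstream of Dbf2, and then add 3×miniAID at 25°C. These cells should grow well yet stop proliferating with galactose plus auxin. We will verify that behavior and confirm depletion by immunoblot. Comparison lysates will come from identically treated cells with the same CDC14 allele, because it can affect phosphorylation.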